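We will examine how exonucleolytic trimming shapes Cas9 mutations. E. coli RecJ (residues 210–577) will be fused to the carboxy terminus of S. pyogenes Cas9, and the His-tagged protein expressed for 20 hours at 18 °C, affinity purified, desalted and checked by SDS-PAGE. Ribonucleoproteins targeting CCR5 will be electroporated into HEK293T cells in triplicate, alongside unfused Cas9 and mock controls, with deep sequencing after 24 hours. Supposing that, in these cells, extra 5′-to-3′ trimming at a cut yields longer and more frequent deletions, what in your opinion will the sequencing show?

Let's follow the exonuclease from the gene onwards. E. coli RecJ has 577 residues, and we are keeping 210–577. Its conserved DHH motif and several of the aspartates that bind the catalytic metal lie in the first 170 or so residues. We have therefore left essential parts of the active site behind at the cloning step.

Next we express and purify it. Could tethering to Cas9 misfold or obstruct RecJ? Terminal Cas9 fusions often work, so that alone would be a modest worry, and here even perfect folding could not restore the missing residues. SDS-PAGE will show the expected band regardless.

In the cells, Cas9 still cuts CCR5, but the ends receive only the usual cellular processing. The fragment might alter stability, delivery or DNA binding, shifting total indels, but our supposition about extra trimming never comes into play.

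We should therefore expect essentially the unfused Cas9 spectrum, with the same small indels, no trimming-driven shift to longer deletions, and mocks at background. That would say nothing against the hypothesis. To test it, we should fuse full-length RecJ, confirm that the purified fusion degrades single-stranded DNA, and compare it with a catalytic point mutant at matched Cas9 cleavage activity.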